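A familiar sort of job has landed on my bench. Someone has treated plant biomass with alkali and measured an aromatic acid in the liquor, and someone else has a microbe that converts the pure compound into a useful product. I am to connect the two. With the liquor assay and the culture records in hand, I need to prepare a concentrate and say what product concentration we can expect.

Keeping unwanted acids out of the feed comes first, and for p-hydroxybenzoic acid that means extracting near pH 5.5 and back-extracting into plain water. My habit would be to drop to pH 2 and evaporate the extract to an oil. But every acid collected must be neutralized, which can leave around four ammonium ions per substrate molecule. Extra aromatics won't repay that inhibition.

So I'll use two equal-volume ethyl acetate extractions, then wash the substrate out with successive small portions of water until assays show little more coming. After concentrating the water and neutralizing with ammonium hydroxide, I'll calculate moles of cation per mole of substrate. I want nearly 1, and a much larger ratio means more cleanup or dilution.

That ratio times the substrate loading, plus net cations from pH control, must fit within the organism's tolerance. This caps the product concentration I can promise.

The approach rests on little evidence, so I'll check recovery from our material and tolerance in our microbe. Then I'll feed gradually and confirm conversion before quoting a figure.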